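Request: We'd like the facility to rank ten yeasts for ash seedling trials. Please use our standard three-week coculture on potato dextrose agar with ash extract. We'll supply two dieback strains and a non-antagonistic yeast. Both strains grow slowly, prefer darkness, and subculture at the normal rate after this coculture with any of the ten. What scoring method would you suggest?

Reply: We would ordinarily use colony diameter. Its limitation is that restraint and death can produce colonies of the same size, so a ranking can bury a lethal yeast among unremarkable inhibitors. Separating them takes regrowth on fresh medium.

For that to spoil a ranking, however, some candidates must actually reduce survival. You say that both strains subculture normally after every pairing under these very conditions. All the suppression is therefore reversible, and its strength is the appropriate thing to compare.

We'll run three plates per yeast and strain, alongside your inactive yeast and the fungus alone. Before the controls reach the edge, we'll calculate 100 × (C − T)/C, where C is the diameter alone and T the diameter in coculture. Advance the yeasts that most exceed the inactive yeast's inhibition across both strains.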